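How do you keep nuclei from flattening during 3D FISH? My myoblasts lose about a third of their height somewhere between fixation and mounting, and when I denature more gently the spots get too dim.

The usual culprits are brief drying and coverslip pressure, so I would fix those and restore your original denaturation. Keep the cells wet at every exchange, skip ethanol dehydration, and support the coverslip with spacers during hybridisation and mounting. Use a non-hardening mountant, such as ordinary Vectashield, because curing media shrink and flatten cells.

Fix in 4% formaldehyde for 10 minutes and permeabilise in 0.5% Triton X-100 for 10 to 15 minutes. For good probe access without extra heat, soak in 20% glycerol for an hour, freeze and thaw four times in liquid nitrogen, and treat with 0.1 M HCl for 5 minutes. Leave overnight in 50% formamide/2× SSC, denature at 75 to 78 °C for 2 to 3 minutes, and hybridise at 37 °C for two nights. Avoid pepsin if possible, as overdigestion collapses nuclei.

To locate the loss, measure about 20 nuclei after fixation, pretreatment, denaturation and mounting. Keep the optics comparable, because an oil objective exaggerates height in aqueous buffer, and moving into glycerol can mimic a good part of your shrinkage.

If denaturation really is responsible, postfix in 1 to 2% formaldehyde for 10 minutes before the formamide step. Failing that, RASER-FISH avoids heat denaturation, provided your myoblasts are dividing and can incorporate BrdU/BrdC.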